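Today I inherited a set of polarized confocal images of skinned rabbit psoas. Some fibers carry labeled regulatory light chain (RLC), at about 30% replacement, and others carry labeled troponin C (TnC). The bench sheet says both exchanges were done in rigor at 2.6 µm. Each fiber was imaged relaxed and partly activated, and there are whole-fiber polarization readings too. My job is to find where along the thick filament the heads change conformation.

I first need to predict where the label went. Overlap starts at half the sarcomere length minus the thin-filament length, so during exchange it began 1.3 − 1.1 = 0.2 µm from the M-line. Much of the proximal P-zone was exposed.

I might have assumed even labeling, or guessed that strained, actin-bound heads give up RLC more readily. Either would underestimate the center. Access outside the crowded lattice appears to win, so I expect more RLC in the P-zone than in the C- and D-zones, and more TnC in the I-band than in the A-band. The mechanism is inferred and other labs' results are mixed, so I must check these fibers.

1. I will measure the point spread function (PSF) with beads. At a width near 470 nm, the two P-zones will merge, and I may see no dark bare zone.

2. I will fit total intensity with a PSF-convolved model giving each zone its own density, ρ, starting with 10% nonspecific binding. I will also fit uniform labeling, since dim tips can come from blur alone.

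3. I will use the four parallel and perpendicular excitation and emission combinations to obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis. This is normalized for intensity, so my conformational claims will rest on it.

4. I will fit zonal values with observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution, because bright zones weigh more in the blur.

5. I will repeat that fit with uniform densities. P2 should change little, but I need to confirm that.

6. I will check that relaxed TnC has flat P2 despite uneven brightness, and that sarcomere averages match the whole-fiber readings.

If we have spare fibers, I will exchange some at a longer length. Accessibility predicts a wider bright RLC center, although that remains untested.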